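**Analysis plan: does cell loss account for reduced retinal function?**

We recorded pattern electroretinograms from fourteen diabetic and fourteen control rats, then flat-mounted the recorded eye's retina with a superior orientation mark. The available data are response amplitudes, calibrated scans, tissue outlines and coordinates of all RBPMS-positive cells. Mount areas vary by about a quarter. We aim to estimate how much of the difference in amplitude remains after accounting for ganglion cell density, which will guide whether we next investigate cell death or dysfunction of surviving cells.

**Rationale.** Density must describe the same anatomical region in every rat before it enters the model. Dissection removes unequal amounts of low-density peripheral retina, possibly more in diabetic eyes. Losing an area fraction f of density d from a retina of mean density D gives an observed density of (D − f × d) / (1 − f). Whole-mount density therefore rises even with perfect counting, and real cell loss could be mistaken for dysfunction. Total counts are biased downward and cannot substitute.

**Procedure.**

1. We will locate the optic disc and mask the tissue at one spatial scale, excluding relief cuts.
2. Each tissue pixel will be assigned its distance from the disc and its angle from superior.
3. To keep differently placed cuts from shrinking the overlap, we will bin pixels into thin concentric rings, sort each ring by angle and drop the empty pixels within cuts. Each ring will become a centered row, with cell counts attached. Holes and folds will stay in place as missing data.
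4. All 28 transformed masks will be aligned at the disc. Their intersection will define the common region.
5. Each rat's density will be its count in that region divided by the region's area.
6. We will regress amplitude on group, then on group and this density, and report both group coefficients with confidence intervals.

**Checks.** The usual size of this bias is poorly established, so we will assess it here. We will estimate missing tissue as the area of the masks' union minus each mount's area, compare groups, and inspect margins, since small eyes or shrinkage also reduce area. Both density measures will be reported, and a group difference that shrinks in the common region will suggest unequal coverage. Subtracting the mean control density map from each rat's map will screen for consistent local deficits.

**Scope.** A remaining amplitude deficit will not prove dysfunction, partly because cell loss in the excluded periphery goes unmeasured.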